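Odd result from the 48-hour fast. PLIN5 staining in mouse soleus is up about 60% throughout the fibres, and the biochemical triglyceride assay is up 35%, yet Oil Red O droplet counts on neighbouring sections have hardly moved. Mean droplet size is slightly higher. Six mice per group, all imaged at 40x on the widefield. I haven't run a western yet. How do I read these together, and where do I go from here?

These results fit together, most likely because existing droplets have grown. A 35% volume increase needs only about 10% more diameter, and PLIN5 can rise with fasting without coating new droplets. Widefield at 40x may also miss small droplets or merge neighbours, and Oil Red O's background may hide faint ones.

1. Reanalyse your images for lipid area fraction and size distribution per mouse. Growth alone predicts roughly 20% more area.
2. Co-stain PLIN5 and BODIPY 493/503 for confocal at 63x oil, with a no-primary control. Extra small droplets would mean you were undercounting, while diffuse PLIN5 would suggest a pool off the droplets.
3. Run the western on whole lysate with total-protein normalisation, keeping the fat layer, to confirm that PLIN5 abundance rose.

Check fibre area too, because fasting shrinks fibres and can concentrate both signals.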